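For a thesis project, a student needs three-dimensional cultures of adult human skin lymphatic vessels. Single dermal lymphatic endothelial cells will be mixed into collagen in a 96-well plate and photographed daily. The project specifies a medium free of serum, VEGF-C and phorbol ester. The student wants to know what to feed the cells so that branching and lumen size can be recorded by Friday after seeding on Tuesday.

Most people would borrow the blood endothelial mixture of insulin, IL-3, SCF, SDF-1α and FGF-2. Yet Friday's picture reflects assembly minus breakdown, and lymphatic cells fed this way chiefly form cords that seem to unravel. It follows that breakdown should be countered from Tuesday. Keep those factors and, once the collagen sets, raise cyclic AMP with 10 µM forskolin and 100 µM IBMX, inhibit p38 with 10 µM SB239063, and inhibit HDAC6 with 10 µM tubacin. Refeed identically on Thursday, expecting open, branching tubes by Friday. Support is mainly visual, so check cross-sections alongside drug-free wells.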